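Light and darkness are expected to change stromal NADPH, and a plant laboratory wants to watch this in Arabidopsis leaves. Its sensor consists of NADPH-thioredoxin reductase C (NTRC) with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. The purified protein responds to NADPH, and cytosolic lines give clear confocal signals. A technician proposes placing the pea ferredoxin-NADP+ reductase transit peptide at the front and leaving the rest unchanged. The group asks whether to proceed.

The proposal is sound. Adding a targeting peptide can fail when this fusion carries a long linker, such as one of 45 residues, which allows cytosolic expression but can prevent accumulation in chloroplasts or mitochondria. This laboratory's linker has 30 residues, a length compatible with both destinations. There is no reason to redesign it, and further shortening could hinder contact between the domains. The work proceeds in the ordinary way.

1. Join the pea transit peptide to the existing sensor, keeping the order NTRC, linker and roGFP2. No stronger targeting peptide is called for.

2. Image transformed leaves against a chloroplast marker, such as chlorophyll fluorescence. Any newly targeted construct needs this check, and the targeting evidence for this sensor is only qualitative. Diffuse cytosolic signal would indicate a targeting problem, while absent signal could also reflect poor expression or degradation. If proof of import is required, use protease protection on isolated chloroplasts.

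3. Build an inactive control with the same transit peptide and linker, changing all four NTRC active-site cysteines to serines. It reveals changes in roGFP2 that do not depend on NTRC activity.

4. Confirm sensing. Use the dimer for any further tests of purified protein with NADPH, because the monomer is unresponsive. In leaves, perturb NADPH supply and compare the active sensor with its control. Dithiothreitol and peroxide cannot establish sensing, since the inactive version also responds to them.

5. Calibrate the 405/488 nm excitation ratio by full reduction and full oxidation inside the chloroplasts. This defines the working range in the compartment being measured.

6. Record the light and dark transitions alongside untreated leaves mounted for the same length of time, so that drift during imaging is not mistaken for a response.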